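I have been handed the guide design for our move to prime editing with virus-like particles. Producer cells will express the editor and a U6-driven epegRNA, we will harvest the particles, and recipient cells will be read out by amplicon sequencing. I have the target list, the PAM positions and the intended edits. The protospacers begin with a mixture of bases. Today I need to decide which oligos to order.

Ordinarily I would tack a G onto every spacer lacking one, but in particles that twenty-first nucleotide can leave me with only a third to a fifth of the editing at some targets. It probably hampers loading of a guide that is already scarce, and the recipients make no replacement.

So I will hold every spacer to the 20 bases next to the PAM. Those starting with G need nothing. For the others I will order the native version, T starts included, plus one with its first base swapped for G. I must check that our cloning overhang does not sneak a G back in.

I will add silent substitutions against mismatch repair where they fit, and a single MS2 hairpin in stem-loop 2 if we use the coat protein.

Support for the shorter spacers is limited to a few loci, so I will prepare an extended comparator alongside them. After replicated, particle-matched titrations, I will sequence around day three and choose by the fraction of aligned reads that are correct and indel-free, staying below the plateau.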